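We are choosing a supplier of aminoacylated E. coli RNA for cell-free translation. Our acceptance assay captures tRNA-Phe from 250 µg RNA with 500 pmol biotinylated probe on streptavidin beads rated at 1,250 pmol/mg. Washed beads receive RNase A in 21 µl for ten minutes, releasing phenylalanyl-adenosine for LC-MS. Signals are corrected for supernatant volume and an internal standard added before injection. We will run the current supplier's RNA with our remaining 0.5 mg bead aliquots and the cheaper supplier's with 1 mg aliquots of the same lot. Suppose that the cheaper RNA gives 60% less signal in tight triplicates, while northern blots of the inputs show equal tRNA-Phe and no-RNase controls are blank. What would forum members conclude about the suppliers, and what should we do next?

Most forum members would probably say that the cheaper RNA is poorly charged, since it has equal tRNA-Phe, clean blanks and tight replicates. But bead mass changes along with supplier, so let's see whether that could produce the gap.

If the RNA is mostly tRNA, 250 µg is about 10 nmol, containing perhaps 200 pmol of tRNA-Phe. The 500 pmol of probe covers that, and both bead amounts cover the probe, at 625 and 1,250 pmol of capacity. Capture should be similar, or better with more beads. Extra liquid trapped in the pellet is unlikely to explain 60%, especially after your volume correction.

What happens after release, though? Phenylalanyl-adenosine is a small, aromatic, partly positive molecule sitting for ten minutes in a dense slurry. Anything that sticks is lost before the internal standard arrives, and neither the northerns nor the blanks would reveal it. Simple partitioning onto twice the surface could at most halve recovery, which falls a little short.

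However, unoccupied streptavidin rises from about 125 to 750 pmol, a sixfold jump. In 21 µl, that is roughly 6 versus 36 µM of empty pockets. A weak affinity of around 14 µM would give approximately 70% and 28% recovery, ignoring site depletion, which is your 60% drop. I don't know that the product binds those pockets, but very modest binding would suffice, and it would be highly reproducible. Extra beads might also adsorb RNase, although that matters only if the enzyme is scarce, and it is usually in large excess.

Poor charging remains possible, because the ester hydrolyses readily and an ordinary northern would miss that. Still, product loss on the beads is a serious enough risk that I am confident this comparison cannot rank the suppliers.

I would split the 1 mg aliquots and run both RNAs side by side on 0.5 mg, keeping the probe and digestion volume unchanged. If the gap closes, buy the cheaper RNA, and if it persists, stay with the current supplier.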